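Can an enzyme be failing when its band looks normal? In cells with faulty mitochondrial ribosomes, the subunit commonly used to represent respiratory complex IV can persist, perhaps because it is long-lived, while enzyme activity drops. One surviving component cannot speak for a whole working system.

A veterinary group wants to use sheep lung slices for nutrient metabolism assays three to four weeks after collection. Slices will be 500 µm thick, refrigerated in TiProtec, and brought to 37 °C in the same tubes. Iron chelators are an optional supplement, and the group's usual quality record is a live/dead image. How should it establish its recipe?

Again a single durable feature represents the whole, so losses elsewhere can pass unnoticed.

| Role | Patient cells | Slices |
|---|---|---|
| Convenient sign | Subunit band | Intact membranes |
| Real interest | Enzyme activity | Metabolism after warming |
| Possible false verdict | Complex spared | Tissue preserved |

The match concerns measurement only. A second subunit can improve the blot, but another membrane dye would repeat the same blind spot.

Human lung slices stored this long should go without chelators, which depress activity about twofold at three weeks and fivefold at four while staining gives no warning. Sheep tissue may behave similarly. To find out, divide each animal's punches between both recipes, rewarm for three hours, and choose by Alamar Blue signal relative to fresh tissue. Test on days 21 and 28, since in human slices the gap is still absent on day 14.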